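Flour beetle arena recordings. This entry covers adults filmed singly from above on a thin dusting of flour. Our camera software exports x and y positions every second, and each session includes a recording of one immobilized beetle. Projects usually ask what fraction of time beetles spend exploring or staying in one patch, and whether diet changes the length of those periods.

Segment the tracks with a hidden Markov model that uses Student's t emissions, a shared covariance and a fixed switching penalty. With Gaussian emissions, a single stumble or tracking error can force a state change, even on log-like scales.

1. **Flag reversals.** Set r = 1 when successive velocities satisfy v₁·v₂ < 0. Omit turning angle, because jitter dominates it in slow animals.
2. **Calculate speed and acceleration.** Use |v₂−v₁|/Δt ordinarily and |v₂+v₁|/Δt at reversals. Acceleration earns its place because it tends to correlate with speed during dwelling.
3. **Apply asinh(value/noise) to both.** Take the noise from the immobilized beetle. A logarithm would stretch near-zero values into a long tail.
4. **Use heavy tails.** This step matters most, since it limits the evidence from an extreme frame. Score features x as pʳ(1−p)¹⁻ʳ|S|^(−1/2)(1+q/ν)^(−(ν+d)/2), with q = (x−μ)ᵀS⁻¹(x−μ), S = C(ν−2)/ν, ν = 5 and d = 2. Here μ, C and p are the mean, covariance and reversal probability.
5. **Fix the switching probability at Δt/τ.** Start with τ = 86,400 s, or 300 s for rapid changes. This is an evidence threshold, so even the larger value allows minute-long bouts.
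6. **Initialize by splitting.** Fit one state and make two copies with slightly different speeds. Split the faster again if you need three.
7. **Iterate to convergence.** Run forward-backward and update p, μ and C as posterior-weighted moments. Keep C pooled and transitions fixed to stabilize the fit.
8. **Finish with one unconstrained pass.** This supplies separate covariances and transition rates.
9. **Check the result.** Refit after shuffling frames, which should remove most switching. Vary and report τ, since durations depend on it.
10. **Compare diets using common states.** Also fit beetles individually, because altered speed within a state can masquerade as altered occupancy.

This procedure will miss events lasting a frame or two. Evidence for the Gaussian failure is qualitative and comes from one setup, so inspect both segmentations against your video.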